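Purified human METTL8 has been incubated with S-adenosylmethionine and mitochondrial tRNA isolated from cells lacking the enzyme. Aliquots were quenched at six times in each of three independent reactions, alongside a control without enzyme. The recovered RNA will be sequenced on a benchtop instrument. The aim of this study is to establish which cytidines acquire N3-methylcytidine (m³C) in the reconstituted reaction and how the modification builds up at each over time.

**Enzyme choice.** We will detect m³C as cDNA mismatches made by ProtoScript II. This decision matters most, because a methylated molecule yields a useful mismatch when the enzyme miscopies the site and continues. HIV-1 RT's low fidelity and RT-1306's evolution for m¹A make them obvious candidates, but neither property predicts performance at m³C. Despite its M-MuLV origin, ProtoScript II is expected to terminate less often than HIV-1 RT and to misincorporate slightly more than both.

**Libraries.** Each aliquot will receive synthetic m³C RNA before 3′ adapter ligation. About two-thirds will then be demethylated with AlkB D135S for two hours at 25 °C, with the remainder split into untreated replicates. Reverse transcription will use the supplied buffer, 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. A further 16 hours at 35 °C will follow, although its separate benefit is unproven. The second adapter will be ligated to cDNA so that truncated products survive.

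**Performance check.** Spike-in reads will be classed as stopping before the site, stopping just after copying it, or reading through. We will score mutated read-through reads over all reads reaching the site, stops included. The enzyme ranking is limited to one sequence context and may reflect insufficient magnesium for the HIV enzymes, so any alternative will be judged by this score in an optimized buffer. AlkB-resistant spike-in signal may reflect m³U formed during deprotection.

**Site calls.** Mutation rate will be non-C calls divided by coverage, with mostly C-to-T changes expected. AlkB sensitivity will be 1 − (treated rate / untreated rate). Initial minimums of 20 reads, 20% mutation and 50% sensitivity will be adjusted using unmodified cytidines and replicate agreement. Position 32 of threonine and serine tRNAs will be inspected first.

**Reporting.** Sites called at the final time will be traced back through earlier aliquots. Without calibration, curves will represent relative modification only. Unexpected sites will require independent confirmation.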